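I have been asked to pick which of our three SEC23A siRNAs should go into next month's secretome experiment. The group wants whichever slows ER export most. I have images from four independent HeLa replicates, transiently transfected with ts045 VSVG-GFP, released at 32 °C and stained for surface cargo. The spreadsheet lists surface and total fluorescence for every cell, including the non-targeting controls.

Pooled scores could leave me ranking noise. Most cells express modestly and may show only about 10% inhibition, probably because SEC23B copes, against roughly 30% in bright cells. So the bright cells stay. Within each replicate, I'll call the control's top fifth of total GFP high, split the remainder into low and medium, and apply those boundaries everywhere. Using background-corrected surface/total ratios, I'll report 100 × (1 − knockdown median/control median) per class and rank on high expressers. Those expected sizes rest on little evidence, so I'll also plot transport against expression.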